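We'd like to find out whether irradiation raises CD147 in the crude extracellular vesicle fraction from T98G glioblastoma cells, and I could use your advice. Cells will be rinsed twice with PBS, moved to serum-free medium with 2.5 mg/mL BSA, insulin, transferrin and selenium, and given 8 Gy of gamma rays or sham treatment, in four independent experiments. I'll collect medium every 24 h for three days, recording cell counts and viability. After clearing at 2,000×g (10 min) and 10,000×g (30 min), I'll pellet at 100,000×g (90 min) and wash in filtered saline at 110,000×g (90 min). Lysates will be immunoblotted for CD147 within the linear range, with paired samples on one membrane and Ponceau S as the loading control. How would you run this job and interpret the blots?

Consistently stronger CD147 in irradiated lanes would mean that irradiation enriches it in the crude vesicle fraction. Run your protocol as planned, load equal protein, quantify the whole glycosylated smear against Ponceau, and compare each day's irradiated-to-sham ratios across the four experiments. Report cell counts and viability alongside.

Could co-pelleted aggregates mislead you? CD147 is a transmembrane protein, so it should sediment mainly with membranes, while shed ectodomain largely stays soluble. Both arms share the same medium, clearing spins and wash, and a crude fraction by definition includes whatever co-pellets. Aggregates therefore don't threaten your claim, and a reproducible ratio above one shows that irradiation raises CD147 in this fraction.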